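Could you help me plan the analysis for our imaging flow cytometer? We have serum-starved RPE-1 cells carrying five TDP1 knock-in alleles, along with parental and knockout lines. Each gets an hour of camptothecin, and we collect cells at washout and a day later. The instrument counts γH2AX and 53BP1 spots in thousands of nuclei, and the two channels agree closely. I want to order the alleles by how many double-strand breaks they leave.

Add a neutral comet assay on all seven lines, especially those whose spots disappear. Your cytometer counts damage signals, which can fade in one genotype while its DNA stays broken. Both channels report the same pathway, so neither their agreement nor thousands of nuclei protects you from a reversed order.

1. Split untreated, washout and 24-hour harvests, with matched vehicle controls, between the cytometer and comet slides. Pilot a dose that gives clear, unsaturated tails.
2. Embed, lyse and electrophorese for one hour at 0.5 V/cm in cold 300 mM sodium acetate, 100 mM Tris, pH 8.3. Tally apoptotic-looking comets separately.
3. Calculate E(t), the treated minus vehicle mean tail moment, in at least three independent experiments.
4. Order the alleles by E(24), leave indistinguishable ones tied, and report E(24)/E(0) as the fraction remaining.

Where spots vanish but tails persist, check for fragments by premature chromosome condensation. Evidence for such reversals is narrow, so let your paired samples show which alleles the cytometer can be trusted with.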